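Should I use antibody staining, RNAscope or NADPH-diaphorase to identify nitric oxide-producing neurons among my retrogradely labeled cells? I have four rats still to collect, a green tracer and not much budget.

I'd use immunofluorescence for neuronal nitric oxide synthase (nNOS), with a red or far-red secondary. It lets you score both labels in the same cell, and one small vial should cover four rats.

Routine 4% paraformaldehyde suits strongly expressing cells but can mask nNOS in hippocampal neurons, even with a short postfix. This is less certain elsewhere. If your cells are hippocampal or may express weakly, immerse blocks from the first rat, unperfused, in 1% or 4% for about 2 hours, and compare staining and tracer retention.

Otherwise, perfuse with 4% and postfix for 2 to 4 hours. Cryoprotect in 30% sucrose and cut 40 µm sections into several series. Choose an antibody validated in rat, try 1:500 to 1:2000 for one or two nights at 4 °C with 0.2% Triton, and follow with secondary at 1:500 for two hours. Pilot it on the first rat, including a no-primary control and some striatum, whose scattered nNOS interneurons make a good positive control, though only for bright cells. If your tracer is green beads, use minimal detergent and image promptly, since glycerol mountants and solvents can degrade the label. Avoid detergent with lipophilic dyes such as DiO.

NADPH-diaphorase is the cheapest option and matches nNOS well in fixed brain, but its dark product can hide the tracer in precisely the cells you want. If you use it, photograph the tracer first, then stain and realign the images. Start with 1 mg/ml beta-NADPH, 0.1 mg/ml nitroblue tetrazolium and 0.3% Triton at 37 °C for 30 to 60 minutes.

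RNAscope costs the most and its pretreatment can weaken the tracer, so reserve it for ambiguous staining or when you need other transcripts too.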